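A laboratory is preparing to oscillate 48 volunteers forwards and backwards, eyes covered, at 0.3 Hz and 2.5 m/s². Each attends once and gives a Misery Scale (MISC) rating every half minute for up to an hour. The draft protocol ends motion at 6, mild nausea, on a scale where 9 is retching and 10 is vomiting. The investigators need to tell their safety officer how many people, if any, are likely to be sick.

Begin with how a rating is produced. Motion drives a build-up of sickness, and the volunteer picks the label matching the current symptoms. The labels establish order only, so the three steps from 6 to 9 imply no minimum duration. A person can rise slowly, level off, and then cross them all between two prompts. Stopping at 6 therefore leaves no dependable margin.

1. Let P be the chance that someone retches or vomits at least once in k sessions stopped at 6, and p the average chance per session. The chance of at least one event cannot exceed the sum of the session chances or fall below their average. Hence P/k ≤ p ≤ P.

2. For this motion, take P as roughly a quarter over about four sessions. Then p is roughly 6–25%.

3. Expected cases equal Np, so 48 volunteers give about 3–12. Base consent and cleaning on 12. Little relief comes from people staying below the threshold, since nearly everyone reaches it at this intensity.

4. If that is intolerable, stop before nausea, at the first rating of 5 or higher, or 4 if avoidance outweighs data. Neither threshold is tested or guarantees prevention. Require immediate reports of changes.

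5. Standard accumulation models settle towards a plateau, so they cannot anticipate a late surge. Fit MISC = a·t^b to each person's ratings against time t. The slope, ab·t^(b−1), grows when b exceeds 1, which is where those forecasts fail most. A smaller b never justifies extending exposure.

6. Events can follow the stop, so pilot with recording continued afterwards. Count cases per person and per session, and lower the threshold if needed. With none among n people, solving (1 − P)^n = 0.05 still allows P ≈ 3/n.

That check matters because the planning rates are imprecise and mainly reflect susceptible young men.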